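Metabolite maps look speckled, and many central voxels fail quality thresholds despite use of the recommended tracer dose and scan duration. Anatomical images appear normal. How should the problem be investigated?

The likeliest cause is low signal-to-noise ratio at depth, where surface coils and arrays are least sensitive. Normal anatomical images don't exclude this, because they use the proton channel. Start by comparing central and peripheral spectra, looking at water amplitude, linewidth and noise.

- If central water is weak but narrow, check coil positioning, tuning and flip angle calibration, since the centre may be underexcited. If these are fine, use larger voxels.
- If noise exceeds that in earlier scans, or one channel is weak, run a noise-only scan and inspect each channel. Switch off room equipment in turn, and have faulty elements repaired. In some rooms, lighting can stay powered and add noise at the deuterium frequency with the wall switch off, so ask facilities to isolate it at the breaker. If noise repeatably falls, scan that way.
- If lines are broad or shifted, inspect a B0 map, reshim and reset the centre frequency.
- If individual channels look good but their combination doesn't, correct the phasing and use noise-weighted combination.
- If spectra look good but fits fail, constrain frequencies and linewidths. Use absolute uncertainties, because percentage thresholds preferentially reject low concentrations.

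If the cause remains unclear, scan a uniform phantom with realistic loading and concentration. A poor centre implicates the coil, room noise, acquisition or processing, while a good one points towards motion, subject shimming or tracer timing and uptake.

Existing data can often be rescued by aligning spectra in phase and frequency, then averaging over regions before fitting. For the next scan, increasing each voxel dimension by 25% roughly doubles the signal.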